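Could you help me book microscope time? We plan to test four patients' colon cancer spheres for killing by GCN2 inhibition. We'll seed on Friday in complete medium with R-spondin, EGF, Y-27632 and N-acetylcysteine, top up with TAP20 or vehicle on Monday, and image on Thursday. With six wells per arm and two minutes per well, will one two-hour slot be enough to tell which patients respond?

Your Monday top-up leaves the seeding conditions in force through the whole assay, including an agent put there to prevent death. A safeguard left on during a lethal challenge can make susceptible cells pass for resistant ones, in every replicate alike.

For you that means Y-27632. It can abolish the core death that GCN2 inhibition brings about within three days without any starvation, so Thursday could deliver false negatives. Not all labs' results agree, which is why I'd build a check into the schedule.

On Monday, wash the spheres and give vehicle or 5 µM TAP20, each with and without Y-27632. The necessary washout time isn't established, so record yours. Look up TP53 status meanwhile, as mutants may not respond either way. Reserve a later day to test blockade of starvation-induced ATF4 in any negatives, rather than relying on disputed killing under glutamine restriction.

Four arms make 96 wells, or 192 minutes, so book four hours. Check first that withdrawal alone has left the spheres viable and comparably compact, then judge each drug arm's cores against its own vehicle.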